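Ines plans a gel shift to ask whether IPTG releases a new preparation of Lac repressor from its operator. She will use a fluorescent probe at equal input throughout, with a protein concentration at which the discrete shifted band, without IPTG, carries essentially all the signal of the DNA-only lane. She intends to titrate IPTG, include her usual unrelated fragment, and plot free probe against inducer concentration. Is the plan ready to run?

The plan is sound. Free probe misleads when a protein holds DNA in insoluble material and a ligand returns that DNA to the gel. Micromolar Csa3, an archaeal regulator, precipitates with DNA, and its ligand increases the free band while a faint complex persists. That kind of false release needs a pool of probe outside the free and shifted bands to draw on.

Ines has no such pool. Before IPTG is added, her shifted band contains essentially everything she loaded, judged against the DNA-only lane. Any substantial gain in free probe must therefore come out of soluble complex. She can proceed as she intended.

First, she should prepare a DNA-only reaction, a repressor reaction without IPTG, and the IPTG series from one probe mix, keeping protein, buffer and volume constant. The unrelated fragment goes alongside, with and without the highest IPTG concentration, as her ordinary test of specificity.

Second, she should let the reactions equilibrate for the same time at the same temperature, load equal volumes on a native gel, and scan the whole gel without saturating the detector.

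Third, she should subtract background and divide each free band by the total signal in the DNA-only lane. The shifted band can be read from the same scan and will fall as the free band rises.

Finally, she should repeat the titration with independently prepared reactions and plot free fraction against IPTG concentration. The midpoint gives the concentration needed for half-maximal release under her conditions.

A separate precipitation test or an affinity measurement after centrifugation would add nothing to this question. She should run the gel as planned and report an IPTG-dependent rise in free operator as release.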